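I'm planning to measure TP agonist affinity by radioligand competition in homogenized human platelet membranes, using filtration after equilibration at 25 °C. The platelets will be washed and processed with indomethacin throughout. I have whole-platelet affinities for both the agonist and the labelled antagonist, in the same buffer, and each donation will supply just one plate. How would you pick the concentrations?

Competition from the platelets' own thromboxane is the usual fear, but indomethacin blocks its production.

Less obvious is that your constants describe whole cells and your assay uses broken ones. Dismantling a receptor's surroundings can alter how tightly it holds ligands. If that happens here, a series centred on the whole-platelet value may give incomplete displacement, while weak tracer binding could be mistaken for a shortage of receptors.

In HEK293-derived cells, prostanoid receptors can lose affinity on disruption despite matched buffer, and at EP4 this includes antagonist binding. It is unexplained and other labs' findings are mixed, so for homogenized platelets it is only a suspicion.

Spend the first donation checking it. Measure the tracer's Kd by saturation binding in membranes and intact platelets side by side. For the agonist, allow for 10- to 30-fold weaker binding with eight half-log points from 0.3 to 1,000 times the whole-platelet value, if it stays dissolved. Confirm that displacement reaches the nonspecific level, and calculate each Ki with the tracer Kd from that same preparation.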